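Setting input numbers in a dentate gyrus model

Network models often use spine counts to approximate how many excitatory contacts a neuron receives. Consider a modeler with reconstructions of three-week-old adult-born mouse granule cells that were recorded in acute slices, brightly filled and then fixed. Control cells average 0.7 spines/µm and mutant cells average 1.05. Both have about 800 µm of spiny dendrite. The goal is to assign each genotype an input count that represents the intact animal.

Direct multiplication gives 560 and 840 spines, but these totals may be far too low. Immature granule cells that have been patched and filled can show densities about 45% below those in perfused tissue. Strong labeling offers no assurance, since it cannot restore spines that may have retracted. Reducing the totals to allow for slice-induced spine growth would compound the error, because that growth is known from unpatched CA1 neurons.

Set the absolute scale from perfusion-fixed controls matched for cell age and dendritic layer. If none are available, divide the filled control density by 0.56 as a provisional estimate. Here that gives 1.25 spines/µm, or 1,000 spines per cell.

Next, apply the genotype ratio measured within the filled cells. The reduction appears roughly proportional across groups, which makes the ratio more portable than the densities. A ratio of 1.05/0.7 = 1.5 gives the mutant 1,500 spines.

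The conversion rests on little evidence. Run the model with factors spanning at least 0.4 to 0.75, corresponding to about 1,400 to 750 control spines, and check both the scale and the ratio in perfused animals when possible. Do not apply the factor to the model's mature neurons.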